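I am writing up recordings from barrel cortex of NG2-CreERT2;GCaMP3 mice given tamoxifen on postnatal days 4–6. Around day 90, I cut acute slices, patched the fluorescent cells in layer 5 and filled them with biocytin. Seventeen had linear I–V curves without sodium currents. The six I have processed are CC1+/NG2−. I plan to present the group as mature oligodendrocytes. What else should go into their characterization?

Calling them mature would probably place them a stage too late. Oligodendrocytes become linear and CC1+/NG2− while still differentiating, and their GCaMP3 signal drops as they go on to myelinate. Even at day 90, the ones bright enough to patch most likely lack myelin basic protein (MBP).

For now, write "differentiating (putatively premyelinating) oligodendrocytes," and explain that you targeted them by native fluorescence. Then stain your other eleven cells for MBP alongside CC1. Allow four nights in primary antibody with 1% Triton, and confirm that surrounding myelin is labeled at each cell's depth before scoring it negative. Examine individual optical sections roughly 0.3 µm apart, because flattened stacks can make neighboring myelin look attached. A bushy, MBP-negative arbor supports the premyelinating label, whereas continuity with MBP+ sheaths establishes that a cell is myelinating.

The fading rests on qualitative observations with this reporter, and its mechanism is unknown. See whether anti-GFP uncovers myelinating cells in fixed sections from littermates, and do not infer from your recordings that the cortex lacks them.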